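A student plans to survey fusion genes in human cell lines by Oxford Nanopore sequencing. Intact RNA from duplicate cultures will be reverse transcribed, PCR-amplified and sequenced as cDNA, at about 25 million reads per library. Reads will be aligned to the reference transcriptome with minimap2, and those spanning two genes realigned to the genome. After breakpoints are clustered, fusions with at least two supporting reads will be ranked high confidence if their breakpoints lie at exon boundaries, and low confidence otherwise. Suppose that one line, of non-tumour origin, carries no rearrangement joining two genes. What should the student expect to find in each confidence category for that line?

The pipeline detects chimeric cDNA, which can arise without any DNA rearrangement. One source is library preparation: template switching during reverse transcription, incomplete PCR products priming on other templates, and ligation can all join unrelated transcripts. Even at a rough rate of 0.1 to 1%, 25 million reads would contain 25,000 to 250,000 chimeras. Most will be unique, but PCR can copy one into several reads, and abundant transcripts can be joined repeatedly, so a two-read threshold will let many through. These junctions usually fall within exons or at transcript ends and rarely match splice boundaries on both sides, so your ranking should put nearly all of them in the low-confidence category.

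The other source is the cell itself. Transcription sometimes runs through into a neighbouring gene on the same strand, and splicing then joins the two at exact exon boundaries. These read-through RNAs occur in normal cells and, with no distance filter described, will rank as high confidence. Rare trans-splicing or misalignment between paralogues could add a few more.

The student should therefore expect calls in both categories. The low-confidence list will be long, roughly hundreds to thousands, and dominated by library artefacts involving highly expressed genes. The high-confidence list will be much shorter, perhaps tens, and mostly read-through transcripts. I would flag adjacent same-strand partners, collapse PCR duplicates and require the same junction in both cultures, which should leave few or no candidates. Read-throughs will reproduce, so claiming a rearrangement still needs DNA evidence.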